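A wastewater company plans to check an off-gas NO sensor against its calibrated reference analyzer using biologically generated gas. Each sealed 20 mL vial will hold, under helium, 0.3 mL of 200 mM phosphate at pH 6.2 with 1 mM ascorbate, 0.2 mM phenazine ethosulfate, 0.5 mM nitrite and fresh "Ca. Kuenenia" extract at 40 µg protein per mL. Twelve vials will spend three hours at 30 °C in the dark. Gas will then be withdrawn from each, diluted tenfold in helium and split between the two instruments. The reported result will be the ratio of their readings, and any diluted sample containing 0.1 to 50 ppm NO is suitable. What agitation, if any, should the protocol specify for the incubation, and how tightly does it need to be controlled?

What would agitation do for me? It would speed NO transfer into the headspace, which could matter if dissolved NO inhibits the enzyme or is consumed by the extract. It could also inactivate dilute protein at the gas interface, so more shaking might yield less NO.

Is transfer slow without it? Assuming a vial floor of about 3 cm², the liquid is 0.3 ÷ 3 = 0.1 cm deep. Diffusion takes roughly (0.1 cm)² ÷ (2 × 10⁻⁵ cm²/s) = 500 seconds, which is short against three hours, even allowing for a deeper puddle. NO is poorly soluble, so I expect it to escape readily.

Could I overshoot the range? The nitrite supplies at most 0.3 mL × 0.5 mM = 150 nmol of NO. At atmospheric pressure, the headspace holds about 19.7 mL ÷ 24.9 mL/mmol = 0.79 mmol of gas. Complete conversion gives 150 nmol ÷ 0.79 mmol = 190 ppm, or 190 ÷ 10 = 19 ppm after dilution, safely below 50.

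Could I fall short? Reaching 0.1 ppm takes only 0.1 ÷ 19, or about 0.5%, net conversion. Fresh extract with ascorbate and a mediator should manage that. Competing NO consumption is possible, but helium excludes oxygen, and no ammonium is supplied for hydrazine synthesis.

Would differences between vials distort the result? Both instruments read the same diluted sample, so yield cancels in the ratio, and any concentration within the stated range is acceptable. Controlling mixing to obtain matching yields would gain me nothing.

So what would I specify? I would incubate the vials upright without agitation, with no mixing tolerance to control. I expect all twelve to give usable gas. I am very sure of the upper bound and reasonably sure of the lower, which depends on the extract's activity.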